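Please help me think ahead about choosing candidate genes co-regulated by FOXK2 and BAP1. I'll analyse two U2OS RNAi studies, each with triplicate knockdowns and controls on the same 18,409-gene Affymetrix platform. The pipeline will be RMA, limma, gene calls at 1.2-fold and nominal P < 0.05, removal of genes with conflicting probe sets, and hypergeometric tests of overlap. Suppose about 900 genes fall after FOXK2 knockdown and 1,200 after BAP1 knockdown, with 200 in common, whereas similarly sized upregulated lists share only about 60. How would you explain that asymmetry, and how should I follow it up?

Chance gives us a useful starting point. Lists of 900 and 1,200 drawn from 18,409 genes should share about 59. Your downregulated overlap is therefore about 3.4 times expectation, while the upregulated overlap is just what chance predicts.

The lenient cut-off will admit false positives, so could it create this pattern? Independent noise mainly dilutes enrichment, and the same threshold applies in both directions. It would take about 140 extra coincidences, against a chance standard deviation of roughly seven, all on the downward side. The threshold will affect which genes you list, but is very unlikely to explain the asymmetry. Counting unexpressed genes does inflate significance, yet even with a rough background of 11,000 expressed genes, you would expect only about 100 shared, half of what you see.

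A more credible complication is that both knockdowns might slow proliferation and lower the same cell-cycle genes indirectly. This would have to account for most of the excess to replace the co-regulation explanation. It may contribute, although a strong common arrest or stress response would probably also raise shared genes, which you do not see.

The likeliest reading is that FOXK2 and BAP1 jointly support expression of a subset of genes, with little evidence of shared repression. That fits FOXK2 recruiting BAP1 to chromatin, where removal of ubiquitin from H2A can oppose Polycomb silencing. Take the 200 forward as candidates, remembering that roughly 60 to 100 could overlap by chance. Rank them by effect in both studies, flag proliferation genes, and favour those with nearby FOXK2 and BAP1 binding. Confirm a shortlist by RT-qPCR with independent siRNAs or rescue, then use ChIP to test whether FOXK2 depletion reduces BAP1 occupancy and raises H2AK119 ubiquitination at those loci.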